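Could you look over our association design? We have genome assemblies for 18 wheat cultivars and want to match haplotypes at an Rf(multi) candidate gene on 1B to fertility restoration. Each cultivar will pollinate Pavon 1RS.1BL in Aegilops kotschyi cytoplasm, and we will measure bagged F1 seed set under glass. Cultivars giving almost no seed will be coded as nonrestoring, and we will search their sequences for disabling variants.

Add a backcross before you code any cultivar as nonrestoring. In this system, a 1B that gives almost no seed in the F1 can give the usual single-copy set, about 2 seeds per spikelet, one generation later. Your coding could send you searching for a defect in a working gene, or make you reject the right candidate when identical haplotypes give opposite scores.

Use each nearly sterile F1 as the female with the Pavon 1RS.1BL maintainer. Genotype the progeny and retain those with an intact 1B opposite the translocation. Bag them before anthesis, together with the sterile tester, a known one-copy restorer and a normal-cytoplasm line. Take persistently sterile families through further backcrosses, and try those cultivars on another tester.

Keep the two generations' scores in separate columns. If a weak allele is sufficient in a largely Pavon background, recovered haplotypes could still differ in strength, so describe them simply as able to restore there. Restrict the search for disabling variants to cultivars that fail the follow-up crosses too.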